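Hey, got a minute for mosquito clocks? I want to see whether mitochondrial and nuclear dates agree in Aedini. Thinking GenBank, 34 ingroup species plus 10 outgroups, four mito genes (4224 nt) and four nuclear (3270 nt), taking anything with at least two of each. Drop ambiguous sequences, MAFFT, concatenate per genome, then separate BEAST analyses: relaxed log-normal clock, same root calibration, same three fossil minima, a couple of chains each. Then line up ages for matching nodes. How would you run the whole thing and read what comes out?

With the same species and calibrations in both analyses, the comparison is fair. I did wonder about the missing genes, but BEAST treats gaps as unknown, so they mostly widen intervals. Serious bias would need poor overlap or fast and slow genes forced to share one rate. With at least two genes per genome and separate gene rates, I wouldn't expect gaps to produce a consistent offset across the tree.

So go ahead. Check accession identities, align each gene, trim unreliable ribosomal regions, and partition by gene and codon position. Keep the tree prior identical, and run once without data to see what the calibrations impose. Confirm that chains agree, with effective sample sizes above 200, then discard burn-in and combine them.

Plot mitochondrial against nuclear ages for well-supported shared clades, with 95% intervals and a 1:1 line, ignoring agreement at calibrated nodes. Scatter around the line means they agree. A consistent offset means they really give different dates, and if mitochondrial ages are older, test saturation first by dropping third positions.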